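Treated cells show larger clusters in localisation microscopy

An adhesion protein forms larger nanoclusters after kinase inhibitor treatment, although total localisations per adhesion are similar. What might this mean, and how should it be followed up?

The simplest reading is that a similar amount of protein has redistributed, either into fewer, larger clusters, perhaps because the inhibitor slows turnover, or into more loosely packed ones, perhaps because it reduces tension. However, closely spaced clusters merged by the algorithm, or poorer localisation precision, can look the same.

Start with the existing data. True coalescence predicts fewer clusters with more localisations in each, whereas unchanged numbers and counts, with fewer localisations per unit cluster area, suggest looser packing or blur. Compare precision, residual drift and adhesion area between groups, because a smaller adhesion with the same count is denser and more prone to artificial merging. Then merge repeated blinks, vary the clustering parameters and check the result with pair correlation against a random distribution within each adhesion, simulated with blinking. Use at least three independent experiments as your replicates.

If the difference holds, confirm it with a different label or method, ideally DNA-PAINT with qPAINT counting, since localisations are not molecule counts. A second, unrelated inhibitor or a kinase knockdown will test specificity, and a time course of roughly 5, 15 and 60 minutes with washout will show how quickly the change develops and reverses.

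For mechanism, use FRAP to test for slower exchange, and include a low-dose blebbistatin comparison, starting around 3 µM. In platelets, mild myosin inhibition can make vinculin clusters larger and sparser while barely changing adhesion length, though other cells and proteins may differ. If blebbistatin reproduces your changes in cluster area and density, the kinase may be acting through contractility, which traction measurements would help establish.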